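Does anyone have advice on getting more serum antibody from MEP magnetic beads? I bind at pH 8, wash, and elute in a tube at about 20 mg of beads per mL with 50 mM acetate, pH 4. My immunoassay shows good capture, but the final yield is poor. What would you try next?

What stands out is that you are using a column eluent in a thick suspension. There, buffer strength and bead concentration can matter more than lowering the pH further. Mix for ten minutes in 0.5 M total acetate, still at pH 4, and avoid shrinking the volume. Release may climb from under 20% to roughly 75%, although purity will probably fall. Reports are mixed, so compare 0.05–1 M on your own loaded beads, using your immunoassay and a gel for albumin. Go only as strong as your yield requires.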